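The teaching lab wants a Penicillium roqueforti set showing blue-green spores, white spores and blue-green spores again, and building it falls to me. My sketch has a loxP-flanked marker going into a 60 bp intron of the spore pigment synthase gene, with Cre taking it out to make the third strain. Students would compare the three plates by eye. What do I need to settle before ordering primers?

I need to settle where the leftover loxP site will sit. In Fusarium, a scar in a short intron can substantially impair a pigment gene despite intact splice signals, while one just upstream of the start codon allows much better recovery. For Penicillium, I will assume either might cost some function.

Results differ between labs, so I will compare colour onset and depth in equal plugs of confirmed excisants, white parent and wild type. I am ordering primers for insertion 7 bp upstream, expecting most colour back, with scarless replacement if it stays pale.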